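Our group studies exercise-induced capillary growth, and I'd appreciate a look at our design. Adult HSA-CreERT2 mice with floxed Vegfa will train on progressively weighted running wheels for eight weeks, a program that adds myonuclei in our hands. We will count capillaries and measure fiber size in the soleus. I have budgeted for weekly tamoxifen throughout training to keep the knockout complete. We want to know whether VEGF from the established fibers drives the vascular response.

Drop the weekly injections. Added myonuclei mean that training recruits satellite cells, and this driver is dependably fiber-specific only while those cells rest. Their differentiating offspring express skeletal actin, so ongoing tamoxifen could remove their Vegfa as well. A capillary deficit would then have two possible sources.

Inject on five consecutive days, wait two weeks before providing wheels, and leave training drug-free. Determine recombination efficiency, e, in sedentary animals.

At collection, locate Vegfa RNA inside fibers with an in situ probe against the deleted region. Count nuclei per fiber in sedentary (N0) and trained (N1) soleus, and estimate the proportion with intact alleles as 1 − e × N0/N1. Should much expression return, normal capillary growth cannot exclude a role for fiber VEGF. You can add a separate continuously treated arm, provided you describe it as targeting fibers plus differentiating progenitors.

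This concern comes from indirect findings in surgical overload, and not every lab sees it. Assay recombination in sorted myogenic cells, differentiating cells included, after 3–7 days of running. Any tamoxifen-dependent signal calls for a longer wait.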